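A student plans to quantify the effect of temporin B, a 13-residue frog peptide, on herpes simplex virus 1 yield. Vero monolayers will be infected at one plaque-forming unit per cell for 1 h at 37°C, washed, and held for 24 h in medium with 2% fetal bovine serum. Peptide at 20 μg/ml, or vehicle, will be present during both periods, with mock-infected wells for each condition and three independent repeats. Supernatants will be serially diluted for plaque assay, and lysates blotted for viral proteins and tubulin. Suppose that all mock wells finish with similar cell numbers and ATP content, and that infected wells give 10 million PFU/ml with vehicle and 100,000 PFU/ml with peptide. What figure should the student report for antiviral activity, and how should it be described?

Let's put the dose in molar terms. Temporin B is roughly 1.4 kDa, so 20 μg/ml is about 14 μM, enough for us to ask whether a membrane-active peptide is harming the cells. To explain a fall from ten million to a hundred thousand PFU/ml, it would have to remove about 99% of their productive capacity. Yet mock wells given the same exposure have similar cell numbers and ATP. Even an unnoticed 20% loss would account for only about 0.1 log of the two logs seen, so general toxicity is a poor explanation.

Next we follow the peptide into the plaque assay. At 100,000 PFU/ml, plating 0.1 ml of a hundredfold or thousandfold dilution gives roughly 100 or 10 plaques. The peptide is then at most about 140 or 14 nM, far below the micromolar levels at which such peptides usually disrupt membranes. Inhibition on the assay plate is unlikely.

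Now we compare the timings. At one PFU per cell, roughly 63% of cells are nominally infected at the start, and 24 hours allows one full cycle and some secondary spread. Peptide meets the inoculum for an hour and released progeny for many hours. It is also unlikely to be used up by virions, with roughly 10^16 molecules per ml against perhaps 10^9 particles, although serum and cells will bind some. It could therefore act on incoming virus, entry, production or released virus. All count as antiviral activity, but this schedule cannot separate them. Weaker viral bands relative to tubulin would show that more than inactivation of the final harvest is involved.

We should report a 100-fold reduction, equivalently 2 log10 or 99%, in infectious HSV-1 yield in the supernatant at 24 hours, with 20 μg/ml peptide present during and after adsorption and no detectable cytotoxicity in uninfected cells. The stage of action remains unassigned.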